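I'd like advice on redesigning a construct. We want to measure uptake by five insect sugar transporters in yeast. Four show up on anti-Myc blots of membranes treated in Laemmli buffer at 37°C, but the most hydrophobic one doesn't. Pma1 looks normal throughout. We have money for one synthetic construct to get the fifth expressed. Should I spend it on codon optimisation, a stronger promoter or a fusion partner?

Hold the order, because your yeast may already make it. A very hydrophobic transporter can vanish from blots after just 37°C while Pma1 and related transporters look fine.

Prepare fresh membranes, since any aggregation may be permanent. Add unwarmed Laemmli buffer, split, and incubate for about 45 minutes at either room temperature or 37°C. Blot equal portions beside matching untagged controls, with a long exposure. A specific room-temperature band means you can try uptake with your existing construct. This rescue is sparsely documented, so if neither portion shows anything, resume troubleshooting.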